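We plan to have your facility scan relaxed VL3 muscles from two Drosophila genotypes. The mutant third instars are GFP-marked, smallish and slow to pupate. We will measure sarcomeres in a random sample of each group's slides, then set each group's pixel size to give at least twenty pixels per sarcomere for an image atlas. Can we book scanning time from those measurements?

Your groups differ in body size, and a side difference like that can shift a measurement and get blamed on genotype. Smaller larvae can have shorter sarcomeres, while Tubby shortens them and reduced contraction can lengthen them. The size evidence is mixed, so anyone claiming a genetic defect should check the trend and compare one muscle within a shared fibre-length window, such as 400–500 µm.

The error only arises when you assign a cause, though. A short sarcomere needs finer pixels whatever made it short. Keep your random samples, with all fibre lengths included, divide each group's shortest spacing by twenty, and book accordingly.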